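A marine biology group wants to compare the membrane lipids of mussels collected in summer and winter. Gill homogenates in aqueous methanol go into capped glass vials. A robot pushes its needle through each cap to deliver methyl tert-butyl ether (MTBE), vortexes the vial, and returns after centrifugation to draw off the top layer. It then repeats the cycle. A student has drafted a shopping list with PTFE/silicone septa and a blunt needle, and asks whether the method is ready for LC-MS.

**Question 1. Which item most threatens the spectra, and what should replace it?**

The septum is the main threat. Its PTFE film cracks after several punctures, letting swirling MTBE extract the silicone behind it. Intense polysiloxane ions then compete with gill lipids for ionization and fragmentation. Unbacked PTFE discs remove that source and can lower those peaks around a hundredfold. Red rubber backing helps much less, and pre-slit septa probably fail because their silicone is already exposed.

**Question 2. What else must change as a result?**

The student needs a conical side-port needle, point style 5. A blunt tip sometimes punches out PTFE fragments that block the syringe or fall into samples. Since the holes stay open, she should also add labeled standards before extraction, chill the queue to about 4°C, and avoid delays.

**Question 3. How can she confirm the choice?**

The benefit varies between setups, so she should compare closures using fully pierced and vortexed blanks, tracking the series spaced by 74.019 Da. An unpierced septum would look misleadingly clean. She should also inspect for debris, leaks, and weight loss.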